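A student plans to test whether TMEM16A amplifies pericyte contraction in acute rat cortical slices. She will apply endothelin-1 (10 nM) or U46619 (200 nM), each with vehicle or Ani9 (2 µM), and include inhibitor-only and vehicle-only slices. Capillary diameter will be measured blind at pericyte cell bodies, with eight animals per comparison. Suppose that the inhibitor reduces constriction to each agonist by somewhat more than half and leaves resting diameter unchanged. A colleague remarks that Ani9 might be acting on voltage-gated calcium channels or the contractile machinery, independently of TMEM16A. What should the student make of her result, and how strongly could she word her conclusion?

Let's follow one pericyte through the experiment. After slicing and recovery, it sits on an unpressurised capillary with low calcium and little TMEM16A activity. Ani9 washes in over several minutes and finds little current to block, so we expect the diameter to hold steady. Then endothelin-1 or U46619 arrives, and within seconds to minutes stored calcium is released. TMEM16A opens, chloride leaves, the membrane depolarises, and voltage-gated channels admit more calcium. With Ani9 present, the cell loses that boost but keeps store release and Rho kinase signalling, so it should still be contracting, more weakly, when we measure it.

Now suppose Ani9 were blocking the calcium channels or the contractile machinery instead. The cell would again respond less to both agonists, so using two agonists only argues against an action at one receptor. Unchanged resting diameter helps only a little, because a relaxed cell has little tone to lose.

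How large would that side effect need to be? To explain the result alone, it would have to remove over half the constriction at 2 µM. Ani9 inhibits TMEM16A half-maximally at roughly 0.1 µM and largely spares even the closely related TMEM16B at low micromolar concentrations. Our pericyte is therefore seeing a dose suited to blocking the intended channel, and we have no positive reason to expect such a strong second action. The colleague's explanation is possible but unlikely.

We can take the result as good pharmacological support for amplification. She could write, "Ani9 reduced agonist-evoked capillary constriction by more than half without altering resting diameter, supporting a substantial role for TMEM16A in amplifying pericyte contraction." She should not treat that fraction as the channel's exact contribution. Showing that Ani9 spares constriction to high potassium, or deleting the channel in pericytes, would strengthen the claim, but this wording does not depend on either.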